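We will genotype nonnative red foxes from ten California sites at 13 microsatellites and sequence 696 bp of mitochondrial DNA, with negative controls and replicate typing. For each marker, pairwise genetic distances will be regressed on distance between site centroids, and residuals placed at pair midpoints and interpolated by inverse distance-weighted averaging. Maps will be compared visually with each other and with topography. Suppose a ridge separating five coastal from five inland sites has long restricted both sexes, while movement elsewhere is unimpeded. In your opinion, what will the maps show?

Ten sites give 45 pairs, of which 25 cross the ridge and 20 lie on one side. With long-standing restriction, cross-ridge pairs will be more differentiated than their separation predicts and will tend to have positive residuals, while same-side pairs will tend to have negative ones. The regression will absorb some of this contrast if cross-ridge pairs are also farther apart. Cross-ridge midpoints will fall mostly between the two groups, and same-side midpoints within each group.

Could using the same few midpoints manufacture both a barrier and agreement between markers? The layout does determine where features can appear, and interpolation can draw similar bullseyes around isolated points. However, inverse distance weighting only averages the residuals supplied to it. It cannot make central values consistently high and flanking values consistently low unless the genetic data have that pattern. Here the ridge supplies it, so the shared geometry affects the outline of the feature without accounting for its existence. Because both sexes are restricted, maternally inherited mitochondrial DNA and biparentally inherited microsatellites should both respond, although the single mitochondrial locus will be noisier.

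Both maps should therefore show a broad band of high residual genetic distance between the coastal and inland sites, roughly following the ridge, with lower values on either side. Their fine details will differ, but their agreement on the main band will reflect a real barrier.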